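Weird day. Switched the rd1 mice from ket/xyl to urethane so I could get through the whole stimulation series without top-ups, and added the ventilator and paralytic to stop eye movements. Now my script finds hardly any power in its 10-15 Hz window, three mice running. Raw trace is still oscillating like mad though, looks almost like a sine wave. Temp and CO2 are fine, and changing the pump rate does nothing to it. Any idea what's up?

Most likely urethane has moved the oscillation out of your window. Under ket/xyl the rd1 rhythm is a broad peak at 10-15 Hz, close to its frequency in isolated retina. Urethane tends to slow it to about 7-8 Hz and sharpen it to roughly 1 Hz wide, hence the sine wave. Ventilation and paralysis shouldn't shift it. Plot the raw spectrum from 0.5 to 100 Hz using 4-second segments, and count cycles in one second of trace to check the script, especially if the sampling rate changed.

Where the peak sits and how it behaves should narrow it down:

- A tall, narrow peak near 7-8 Hz fits the slowed retinal rhythm. The exact frequency may differ in your mice, so find each animal's peak over about 2-20 Hz and measure power around it, relative to the 1/f background.
- If you're recording from the brain, 3-5 Hz could also be urethane's hippocampal theta, which is very sinusoidal and spreads into nearby electrodes. It usually alternates with roughly 1 Hz slow waves over minutes. A local bipolar reference should reduce it.
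- A razor-thin peak, far narrower than 1 Hz and at the same frequency in all three mice, suggests pickup from the new equipment, either at 50/60 Hz or aliased lower. Changing the pump rate argues against movement from the strokes, but leaves electrical noise possible. Check with the electrodes in saline, unplug devices in turn, and ground or move the offender.
- A peak around 7-11 Hz that tracks the ECG is heartbeat, so reposition the reference and reduce pulsation at the recording site.

To confirm, record the next mouse under urethane alone, then add the ventilator, then the paralytic. The rhythm should be slow from the start. Finish with intravitreal TTX in both eyes, which should abolish a brain rhythm driven by the retina. Since paralysis hides reflexes, confirm depth beforehand and monitor the heart rate response to a pinch throughout.

Your three recordings are probably usable for detecting the oscillation, but analyse them separately from the ket/xyl group. If frequency or bandwidth matters, or you need a direct comparison, go back to ket/xyl by continuous infusion, which also avoids top-ups. You can keep the ventilator and paralytic, but establish the infusion rate in unparalysed mice first. Don't add diazepam, which suppresses the rhythm.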